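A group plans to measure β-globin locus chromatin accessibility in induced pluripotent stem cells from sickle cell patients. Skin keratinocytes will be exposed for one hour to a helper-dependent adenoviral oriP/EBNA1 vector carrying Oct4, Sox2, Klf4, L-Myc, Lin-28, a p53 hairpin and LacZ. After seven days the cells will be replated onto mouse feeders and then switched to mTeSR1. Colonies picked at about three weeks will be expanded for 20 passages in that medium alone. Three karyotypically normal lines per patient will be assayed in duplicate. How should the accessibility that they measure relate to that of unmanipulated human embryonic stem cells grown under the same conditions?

Accessibility at the β-globin locus depends on cell identity. Strong opening of the locus control region and globin promoters requires erythroid factors such as GATA1 and KLF1, so the locus is largely closed in both keratinocytes and pluripotent cells. The sickle mutation is a single coding substitution and should not affect this.

Could retained vector make the induced lines different? An oriP/EBNA1 episome replicates, but it is typically lost from a few percent of cells per division without selection. Three weeks of reprogramming and 20 passages allow roughly 60 to 100 divisions, so little or none should remain. Helper-dependent adenoviral DNA rarely integrates, and an exceptional clone would not determine the result across three lines per patient. Even residual expression would favour pluripotency and would not supply the erythroid programme needed to open this locus.

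The patient lines should therefore closely resemble embryonic stem cells grown alongside them, with similarly low accessibility across the β-globin locus, no erythroid pattern of hypersensitive sites, and only modest variation between lines.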